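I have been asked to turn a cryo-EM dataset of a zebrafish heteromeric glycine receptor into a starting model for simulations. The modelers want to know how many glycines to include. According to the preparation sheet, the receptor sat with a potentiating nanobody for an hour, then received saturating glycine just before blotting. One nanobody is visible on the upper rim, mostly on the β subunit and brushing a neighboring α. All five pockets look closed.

Five closed lids make me want to answer five, but the nanobody had an hour alone with this receptor. A potentiator stabilizes the shape that agonist normally produces. It could have tilted the subunits it holds and lowered their lids over nothing, leaving the late glycine outside however much was added. Sitting up on the rim doesn't prevent that.

So my first job is to trace contacts to lids. I'll follow β to the pocket covered by its loop C, and do the same for that α, since even a brush may matter. Those two pockets are my suspects. I expect the other three to be unaffected.

Next I need a reconstruction with no symmetry imposed and a model stripped of inherited ligands. I'll set the threshold where glycine is strong in the untouched pockets and leave it there while viewing the suspects. Glycine is tiny, so a blank means little unless the surrounding side chains are just as sharp. Even then, a small bound fraction could be hiding.

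Tilt and loop C position go in their own table, measured against agonist-bound and antagonist-bound structures, ideally ones with a silent binder. A perfect match to the agonist-bound backbone would tell me only about shape.

The request worth pressing for is another set of grids, identical except that glycine goes in first, with the times written down. That is also the best route to a fully loaded model. If a closed, blank pocket fills on reversal, I have support for glycine being shut out. If it stays blank, I must consider competition, negative cooperativity or weak local resolution.

I'll also ask for washout recordings and for nanobody affinity with and without glycine. They will describe the coupling, though tighter binding can't tell me what was on this grid.

The precedent is slim, and a nanobody that lets go quickly might cause no trouble. I'll give the modelers a count once I've checked each site.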